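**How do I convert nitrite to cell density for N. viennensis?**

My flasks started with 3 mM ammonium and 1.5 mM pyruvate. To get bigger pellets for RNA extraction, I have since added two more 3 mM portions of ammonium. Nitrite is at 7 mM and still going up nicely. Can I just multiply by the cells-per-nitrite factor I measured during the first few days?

Nitrite accumulates whenever cells oxidize ammonia, whether or not they divide. Division also depends on pyruvate, which is used up detoxifying their peroxide. You tripled the ammonium without adding any, so your population may have stopped growing, and multiplying would overstate it.

Keep total pyruvate at half the total ammonium or more. Your 9 mM needs 4.5 mM, so add 3 mM now. That proportion is a rule of thumb, so count today and over the next few days to check the response, and size your pellets from those counts.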